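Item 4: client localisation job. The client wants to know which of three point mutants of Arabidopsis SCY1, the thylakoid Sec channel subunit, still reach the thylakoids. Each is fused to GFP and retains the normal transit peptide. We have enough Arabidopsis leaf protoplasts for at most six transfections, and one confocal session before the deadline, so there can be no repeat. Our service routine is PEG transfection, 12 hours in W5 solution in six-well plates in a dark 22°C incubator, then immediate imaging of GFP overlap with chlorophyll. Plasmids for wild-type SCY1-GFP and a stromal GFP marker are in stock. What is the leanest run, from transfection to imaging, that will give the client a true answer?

The service routine is suited to asking whether a protein enters the chloroplast. It works because import can run on the ATP available in darkness, and because chloroplast and cytosol are easily told apart. Here every construct retains its transit peptide, so even a defective mutant will probably be imported. The question concerns the next step, from stroma to thylakoid, and both properties need checking for that step.

Darkness comes first. Insertion of thylakoid membrane proteins draws on stromal nucleotides and is often assisted by the proton gradient, which largely collapses without light. How strongly SCY1 depends on that gradient is uncertain, but twelve dark hours could leave overexpressed, competent protein stalled or aggregated. A wild-type control would expose such a failure only when it was too late to repeat. Dim light supports the gradient and is well tolerated by protoplasts, so it removes this risk at little cost.

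The readout comes second. Stroma and thylakoids interleave, so stromal GFP also overlaps chlorophyll in an ordinary image. In thin optical sections, however, stromal signal fills chlorophyll-poor spaces, thylakoid signal follows the chlorophyll more closely, and envelope signal forms a rim. The two stock plasmids supply the references needed to judge this.

Other concerns matter less. Interference from the tag would show in the wild type, and overexpression artefacts can be limited by choosing moderately fluorescent cells. PEG, W5 and twelve hours at 22°C are adequate for expression. Splitting the material between light and dark would answer nothing the client asked.

Run five transfections: the three mutants, wild-type SCY1-GFP and the stromal marker. Incubate for 12 hours in W5 at 22°C under dim light, about 20 µmol photons/m²/s, since darkness is a plausible but unproven risk to insertion. Image immediately, scoring thin sections of moderately expressing cells against both references instead of by overlap alone. Clear targeting failures should be detectable, although partial defects may not be.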